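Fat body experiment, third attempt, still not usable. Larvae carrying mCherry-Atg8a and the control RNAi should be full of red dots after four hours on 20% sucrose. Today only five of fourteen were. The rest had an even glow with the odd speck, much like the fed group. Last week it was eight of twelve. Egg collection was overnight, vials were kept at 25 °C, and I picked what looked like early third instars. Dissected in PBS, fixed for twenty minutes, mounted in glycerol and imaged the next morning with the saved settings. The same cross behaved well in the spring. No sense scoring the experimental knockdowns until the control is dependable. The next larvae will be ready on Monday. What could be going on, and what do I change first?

My best bet is uneven larvae. Overnight collections mix ages and crowding, and size is a poor guide to stage. Change that first: collect for four hours, move 30 hatchlings per vial, and starve at about 80 to 90 hours after laying.

Monday's larvae can still be synchronized. On Sunday, move late second instars to fresh yeasted food, then use only feeding thirds.

Next likeliest is incomplete starvation from food carryover. Rinse well and use fresh sucrose in a clean dish.

Dots can also deteriorate in storage, so image half of each fat body immediately, unfixed, and process the rest as usual. Dots only in the fresh half implicate fixation or mounting.

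If staged, rinsed larvae still fail when imaged fresh, check for food changes since spring and remake the cross from verified stocks.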